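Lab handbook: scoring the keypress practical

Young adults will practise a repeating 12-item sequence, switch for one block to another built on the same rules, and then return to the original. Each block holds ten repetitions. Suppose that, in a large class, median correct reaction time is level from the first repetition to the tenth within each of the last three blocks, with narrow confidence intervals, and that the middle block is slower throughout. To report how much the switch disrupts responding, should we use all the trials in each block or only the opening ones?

Use all the trials.

1. Look at the time course first. A block average understates the initial cost whenever performance recovers within the block, and a return block that is still recovering inflates the baseline. This deserves a look because, in young adults, anticipatory gaze can start moving towards a new sequence within about two or three repetitions.
2. Note what these curves show. Reaction time is level in both the transfer and return blocks, so there is no recovery to dilute the cost. The narrow intervals matter, since a noisy curve could hide a decline.
3. Take each person's median correct reaction time in the last training, transfer and return blocks. Calculate cost = transfer − (last training + return)/2. Using both neighbours helps to allow for gradual change over the session.
4. Leave the opening trials in with the rest. Scoring them alone would discard most of the data and add noise, with no dilution to correct.

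Report the mean whole-block cost and its confidence interval, as this is the more precise choice here.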